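A microbiologist would naturally assume that giving every bacterial strain a steroid in the same way makes a fair growth test. Yet some strains need a cyclodextrin carrier to grow on it, some a detergent, and some neither. The reason is unknown, but a single recipe makes capable strains look incapable.

Sequencing labs see something similar when they tag accessible DNA with an enzyme. The temperature that suits unfixed nuclei sacrifices promoter signal in fixed ones, which do better hotter, possibly because crosslinks protect them. In both fields, uniform handling rewards the sample whose needs it happens to meet.

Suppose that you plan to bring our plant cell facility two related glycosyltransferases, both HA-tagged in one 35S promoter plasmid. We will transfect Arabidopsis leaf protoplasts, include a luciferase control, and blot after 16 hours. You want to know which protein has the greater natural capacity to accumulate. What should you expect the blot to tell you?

This request also gives unlike candidates uniform handling, so one may be working well below its capacity. Your genes correspond to the strains or nuclei, and your plasmid to the carrier or temperature. Expect a ranking of these two constructs, in which an ill-suited gene could pass for a poorly accumulating protein. Luciferase will give no warning.

Vector effects need not cancel between related coding sequences, and a large difference can disappear on changing backbone. The evidence is limited, so in protoplasts we treat this as a possibility to check, and cannot predict which plasmid will do better.

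Please supply both genes in a second vector with a different 5′ untranslated region, leaving tags and start-codon contexts alone. Send two independent preparations of all four constructs. We will transfect them together, blot lysate dilutions and compare the loading-normalized protein ratio between vectors. If it changes, report that relative expression depends on the construct. Request RNA or turnover measurements only for a gap that remains in both.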